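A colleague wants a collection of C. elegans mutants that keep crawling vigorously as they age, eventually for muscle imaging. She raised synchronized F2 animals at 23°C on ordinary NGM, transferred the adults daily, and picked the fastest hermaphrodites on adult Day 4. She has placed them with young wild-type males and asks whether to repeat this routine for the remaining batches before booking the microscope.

Hermaphrodites this old have few self-sperm left and give small broods even when mated. Her males are necessary, but keeping the worms drug-free throughout may cost her lines to image, because transient FUdR can improve later fertility. For the remaining batches, she should apply 25 µM FUdR between 48 and 72 hours after bleaching, move the animals to seeded plates without it, and mate the Day 4 picks as before. Support for this benefit is still thin, so she should count viable offspring from pulsed and unpulsed wild-type crosses before scaling up.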